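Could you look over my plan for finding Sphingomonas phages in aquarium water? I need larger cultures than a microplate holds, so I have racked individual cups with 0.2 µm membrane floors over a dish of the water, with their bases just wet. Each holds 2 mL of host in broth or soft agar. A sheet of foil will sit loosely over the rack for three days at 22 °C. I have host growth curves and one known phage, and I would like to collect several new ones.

Close the top of each cup with adhesive PCR film, stuck down around the whole rim. Your cups work like filter-plate wells, so wet bases will not reliably keep them full. Under loose foil, liquid may evaporate or drain towards the dish, which lowers broth titres and can leave nothing recoverable from agar. Phages need no upward flow to get in, and even aerobic hosts can support enrichment under film.

Because this advice comes from plates, rehearse it in your cups:

1. Add your known phage to the dish at 10^6 PFU/mL.
2. Prepare cups with and without its host, including 1 mM CaCl2 in the medium.
3. Seal them without pressing on the membranes, and mark the fill levels.
4. Incubate with gentle shaking in a lidded container wrapped with Parafilm.
5. Divide each cup's titre by the dish's titre. About one without host indicates passage, and well above one with host indicates amplification.

If a level falls, repair that seal. Once the levels hold and the phage amplifies, move on to unspiked water.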